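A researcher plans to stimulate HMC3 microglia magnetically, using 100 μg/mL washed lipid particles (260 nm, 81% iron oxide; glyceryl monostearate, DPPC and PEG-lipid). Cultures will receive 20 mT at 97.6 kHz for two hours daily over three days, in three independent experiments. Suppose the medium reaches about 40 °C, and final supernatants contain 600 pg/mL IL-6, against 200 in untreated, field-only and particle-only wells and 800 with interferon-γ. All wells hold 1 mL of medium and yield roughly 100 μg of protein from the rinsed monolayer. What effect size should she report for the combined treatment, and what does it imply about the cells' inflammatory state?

If this result turned out to mislead despite clean controls, I would look for something that happens only when particles and field are combined, since only those wells should heat appreciably.

Cell death is my first candidate. But two-hour spells at 40 °C are fever-range exposures that cultured cells generally tolerate, and the rinsed monolayers yield equal protein, whereas substantial killing over three days should cause detachment. Particles could contribute to the protein reading and hide a loss, but the particle-only wells match the untreated ones, which argues against that. IL-6 is also made on demand, with little stored, so lysis of a few cells would hardly supply an extra 400 pg. Death is an unlikely explanation.

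Next I consider evaporation from the warmer wells. Tripling the concentration would require losing two-thirds of the medium, and the wells all hold 1 mL, so I can dismiss that.

Finally, I wonder whether ordinary warming would do the same thing. It might, and a particle-free culture taken through the same temperature profile would tell her. That matters if she wants to claim a mechanism beyond bulk heating, but it doesn't change the effect of the treatment, since heat is its intended product.

With equal volumes and protein, normalization leaves the ratios intact: 6 pg of IL-6 per μg of protein for the combined treatment, 2 for the controls and 8 for interferon-γ. I would report a threefold increase, or an extra 400 pg/mL (4 pg/μg), requiring both particles and field. That reaches 75% of the interferon-γ level, or two-thirds of its rise above baseline. It supports a real shift toward pro-inflammatory activation, although describing a full inflammatory phenotype would take more markers than IL-6.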